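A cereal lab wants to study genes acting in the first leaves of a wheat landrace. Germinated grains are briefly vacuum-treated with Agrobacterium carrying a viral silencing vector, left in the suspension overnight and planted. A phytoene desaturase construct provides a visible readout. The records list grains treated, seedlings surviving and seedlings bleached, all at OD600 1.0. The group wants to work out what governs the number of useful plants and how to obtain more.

Each useful plant comes from a grain that both survives treatment and becomes silenced. At density d, yield is therefore Y(d) = S(d) × F(d), where S is the surviving fraction and F is the fraction of survivors that are usable and silenced.

Adding bacteria initially improves delivery. With hours of exposure, however, further increases can depress silencing or survival, possibly through stress or defence responses. Yield consequently peaks, often well below the leaf infiltration value of 1.0, and overshooting can cost most of it.

A single density cannot locate that peak. Treat replicate batches at 0.2, 0.4, 0.6, 0.8 and 1.0, adding 0.3, a reasonable starting point for vacuum-treated wheat. Prepare each using stock volume = final volume × d / stock OD600, and hold vacuum and contact time constant.

Survivor counts cancel in the product, so choose the density maximising usable silenced seedlings divided by grains treated. Matched empty-vector batches distinguish inoculation pallor, while RT-qPCR establishes knockdown strength. Settle density before making delivery harsher, and repeat the series whenever host or delivery changes, since some favour 0.5–0.8.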